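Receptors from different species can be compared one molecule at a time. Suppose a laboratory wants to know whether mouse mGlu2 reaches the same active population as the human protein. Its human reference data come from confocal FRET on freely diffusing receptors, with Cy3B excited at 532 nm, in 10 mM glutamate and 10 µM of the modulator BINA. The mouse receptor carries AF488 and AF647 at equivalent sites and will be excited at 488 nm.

The usual choice is to match ligand doses, but BINA adds fluorescent background at 488 nm, and 10 µM can obscure single-molecule bursts. Use 1 µM BINA with AF488, keeping glutamate at 10 mM. This dose is reported to leave bursts distinguishable while fully reorienting mGlu2's Venus flytrap domains. The background evidence is qualitative and comes from one setup, so record protein-free blanks with and without BINA. Because the species has changed, also confirm that both doses give the same active fraction on a green-excited mouse reorientation sensor.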